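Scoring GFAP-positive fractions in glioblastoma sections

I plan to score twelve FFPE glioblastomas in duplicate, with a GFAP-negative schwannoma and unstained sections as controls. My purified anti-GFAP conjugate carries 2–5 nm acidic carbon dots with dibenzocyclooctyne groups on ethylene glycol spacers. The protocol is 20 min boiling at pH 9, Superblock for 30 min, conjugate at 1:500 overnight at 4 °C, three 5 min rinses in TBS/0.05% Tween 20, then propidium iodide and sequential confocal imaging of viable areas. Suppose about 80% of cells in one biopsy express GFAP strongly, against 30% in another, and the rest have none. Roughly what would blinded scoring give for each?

Scoring depends on whether strongly expressing cells can be distinguished from cells with no GFAP, so moderate changes in brightness should have little effect. Retrieval at pH 9 and overnight incubation are suitable for this abundant, robust antigen.

The main concern is that the dots might bind tissue independently of the antibody. Their acidic surfaces could associate with basic proteins, and residual dibenzocyclooctyne is hydrophobic and can react slowly with thiols. To raise 30% to 50%, however, this would have to make nearly three in ten negative cells resemble strongly stained ones. The conjugate is purified and dilute, the spacers are hydrophilic, and blocking and detergent washes reduce weak adsorption. A faint haze is more plausible than bright cytoplasmic staining, and general stickiness of that magnitude would also show in the schwannoma.

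Propidium iodide can stain cytoplasmic RNA when RNase is omitted, and carbon dots can have broad emission. However, propidium emits mainly in the red, so sequential acquisition with a blue or green dot window should keep it out of the GFAP channel. Any dot signal reaching the red channel is unlikely to obscure bright nuclei. Imaging viable areas also avoids much of the autofluorescence associated with necrosis, and the unstained sections reveal what remains.

Dense glial processes could make some negative nuclei appear to belong to positive cells. Confocal sectioning limits this, provided positivity is assigned from the cell's own perinuclear cytoplasm. The likely error is roughly several percentage points, far below the 50-point difference.

Blinded scoring should give about 80% for the first biopsy and about 30% for the second, each within roughly five to ten points depending on the fields sampled. The schwannoma should be essentially negative, and the two biopsies should be clearly distinguishable.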